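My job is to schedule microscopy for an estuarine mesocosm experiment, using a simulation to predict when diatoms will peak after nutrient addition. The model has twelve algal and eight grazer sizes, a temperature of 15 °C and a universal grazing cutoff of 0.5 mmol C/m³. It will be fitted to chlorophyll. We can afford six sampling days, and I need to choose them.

My dates will depend on one group's success, in a model that halts all consumers at one food level and is fitted only to a total. Uniform shelter probably gives the thriftiest competitors more than their due, without the total looking odd. Here the smallest algae could flatten the simulated diatom peak, and I might schedule around the wrong week.

A shared refuge can make diatoms scarcest in an upwelling model, while size-scaled thresholds allow them to dominate inshore. Whether that carries over to tanks needs checking. I'll set each grazer's threshold on preference-weighted food to 0.012·V^0.27 mmol C/m³, with its volume V in µm³, then try 0.025, keeping the original as a control. I'll compare all three with local group biomass records, and place my six days around the peak in the best-supported version.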